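A microbiologist might expect the brownest culture to contain the most pigment precursor. However, the precursor of the pigment pyomelanin can peak at the first hint of colour and then vanish, probably by oxidation. Testing a dark culture can suggest the wrong pathway.

Likewise, kidney-deficient mouse embryos grow kidneys from rat stem cells only when rich in rat cells, and such embryos die well before birth. Examining newborns suggests that rescue never happens. Both measurements come after their target has disappeared.

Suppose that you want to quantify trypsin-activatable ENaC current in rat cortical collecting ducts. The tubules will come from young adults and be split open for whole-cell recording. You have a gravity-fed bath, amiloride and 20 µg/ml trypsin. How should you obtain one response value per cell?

One number must represent a changing response, and wherever a signal is removed as well as produced, a late number can be too small.

| Case | Early signal | Late look |
|---|---|---|
| Culture | Precursor | Dark broth |
| Embryo | Rescued kidney | Birth |
| Tubule | Added current | Plateau |

In mouse tubules, the current usually peaks within 3–5 minutes and then drops, probably through degradation, so suspect that a plateau would understate activation in rats. Mouse early collecting ducts also gain current spontaneously, which calls for a correction that neither parallel suggests.

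Pilot treated and mock-treated rat cells, cycling 4 µM amiloride every two minutes throughout. Start from the mouse schedule, dividing amiloride-sensitive current at +3 minutes by that at −1 minute. If the rat peak falls elsewhere, move the reading for all groups before collecting data. Report each treated cell's ratio minus the mean mock ratio at that same fixed time.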